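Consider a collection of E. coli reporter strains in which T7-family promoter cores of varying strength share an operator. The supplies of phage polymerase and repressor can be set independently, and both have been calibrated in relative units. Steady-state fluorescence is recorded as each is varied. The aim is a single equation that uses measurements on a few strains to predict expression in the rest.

Begin with competition for the promoter. For polymerase level T and core activation constant K_A, write x = T/K_A. Give the empty state weight 1, the transcribing state x^m, and the repressed state (R/K_R)^n for repressor level R. Regulated output is maximum α multiplied by the transcribing share.

This alone predicts that abundant repressor returns every core to background β. In practice a residue survives, proportional to x, so even a fitted constant floor fails when drive changes. Adding the residue empirically gives:

G = β + αx^m / [1 + x^m + (R/K_R)^n] + δx

Because δx stands outside the fraction, it neither saturates with polymerase nor falls with repressor. Its mechanism remains unproven.

After checking constructs for polymerase-independent activity, fit α, β, K_A and m from an unrepressed polymerase titration. Next, increase repressor at fairly strong drive to obtain K_R and n. The large-R limit gives δ = (floor − β)/x, provided repressor is still rising along the plateau. These three values belong to the operator arrangement, so each further core needs only its K_A, measured unrepressed below saturation.

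Finally, vary core and polymerase level and confirm that floor minus β is proportional to x.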